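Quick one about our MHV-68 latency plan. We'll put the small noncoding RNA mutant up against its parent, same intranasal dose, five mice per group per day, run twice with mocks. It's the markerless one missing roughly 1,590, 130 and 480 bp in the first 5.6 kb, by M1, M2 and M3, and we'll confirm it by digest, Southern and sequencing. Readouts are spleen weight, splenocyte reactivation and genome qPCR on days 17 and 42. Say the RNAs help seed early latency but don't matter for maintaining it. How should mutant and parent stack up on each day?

Let's follow the virus from the airway into B cells and then the spleen, where latency peaks around day 17. Fewer seeded cells means fewer genomes, fewer reactivating cells and less splenomegaly. Must that deficit persist? The peak contracts sharply towards a reservoir that depends only weakly on initial seeding, so we expect the gap to shrink. Reactivation may approach its detection floor by day 42, making qPCR our better late measure.

We also remove DNA beside M1, M2 and M3, and reduced M2 expression could itself impair early latency. With coding sequences intact and no inserted cassette, outright loss is unlikely, although sequencing cannot exclude altered expression. Reduced M2 would deepen the predicted early deficit without reversing it. Checking neighbouring transcripts therefore matters for assigning the cause, but doesn't change our forecast.

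On day 17, we expect the mutant to give lighter spleens, fewer genomes and lower reactivation than the parent, with reactivation falling roughly in step with genome load. By day 42, genome loads should be similar or much closer, spleen weights should be approaching mock values, and reactivation should be very low in both.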